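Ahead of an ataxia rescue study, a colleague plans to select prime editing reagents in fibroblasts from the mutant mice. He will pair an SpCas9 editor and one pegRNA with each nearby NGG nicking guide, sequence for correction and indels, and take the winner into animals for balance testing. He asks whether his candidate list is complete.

His list omits edit-matching (PE3b) guides with NAG PAMs. For one site in a mouse cell line, if not more, such a guide modestly outperforms having no nicking guide, with very few indels, given plasmid delivery and accompanying silent edits. Its own contribution in brain remains unknown. He should search the corrected sequence at both PAMs, then compare the NAG candidate, his best NGG guide and a non-targeting guide in triplicate at matched doses, against untreated background. He should advance whichever corrects most with acceptable indels and remeasure indels in the mice.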